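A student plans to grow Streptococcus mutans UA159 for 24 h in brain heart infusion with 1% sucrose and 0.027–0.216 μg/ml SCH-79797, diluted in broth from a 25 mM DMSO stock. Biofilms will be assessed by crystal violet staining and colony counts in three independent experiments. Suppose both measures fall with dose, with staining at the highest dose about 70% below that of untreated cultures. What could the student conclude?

Crystal violet measures attached biomass, including cells and matrix, while colony counts estimate the viable bacteria recovered. A dose-dependent fall in both, across three independent experiments, means that the treated cultures formed less biofilm containing fewer culturable cells.

Because the comparison is with untreated cultures, it is worth working out whether the DMSO could be responsible. SCH-79797 has a molar mass of roughly 400 g/mol, depending on the salt form, so 0.216 μg/ml is about 0.5 μM. Reaching that from a 25 mM stock takes a dilution of roughly 50,000-fold, leaving about 0.002% DMSO at the highest dose and less at the others. DMSO generally needs to approach the percent range to affect bacterial growth or biofilm formation appreciably. The amount here is hundreds of times lower and cannot reasonably explain a 70% reduction, so the effect can be credited to the compound.

The compound is present while the biofilm develops, so the experiment measures inhibition of formation. The lower colony counts are consistent with antibacterial activity contributing to that effect, and no separate action on matrix production needs to be assumed.

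The student could conclude that SCH-79797 inhibits biofilm formation by S. mutans UA159 in a dose-dependent manner under these conditions, lowering viable counts and reducing stained biomass by about 70% at 0.216 μg/ml after 24 hours.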